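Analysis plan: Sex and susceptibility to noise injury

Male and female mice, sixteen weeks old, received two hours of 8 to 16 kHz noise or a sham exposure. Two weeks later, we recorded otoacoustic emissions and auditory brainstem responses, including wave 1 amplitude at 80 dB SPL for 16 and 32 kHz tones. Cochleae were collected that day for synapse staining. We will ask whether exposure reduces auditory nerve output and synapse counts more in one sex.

The primary physiological outcome will be wave 1 amplitude at 80 dB SPL, the conventional choice for limiting outer hair cell effects.

That level is a poorer predictor of synapse counts than 60 dB SPL when loss is spread along the cochlea, as happens with age or long after noise. Our animals were young and were assessed two weeks after exposure, when a focal lesion is expected. Lower levels offer no known advantage for such lesions, so the conventional outcome stands.

We will fit a mixed model with sex, exposure, frequency and their interactions, plus a random intercept for each mouse. The contrast of interest is the sex difference in the exposure effect at each frequency, reported with a 95% confidence interval. Emission thresholds will be summarized by group to reveal any lasting outer hair cell damage.

Synapses per inner hair cell will be analyzed with the same model. Claims about synapse numbers will rest on these direct counts, because evoked potentials estimate counts within a recent lesion only coarsely.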